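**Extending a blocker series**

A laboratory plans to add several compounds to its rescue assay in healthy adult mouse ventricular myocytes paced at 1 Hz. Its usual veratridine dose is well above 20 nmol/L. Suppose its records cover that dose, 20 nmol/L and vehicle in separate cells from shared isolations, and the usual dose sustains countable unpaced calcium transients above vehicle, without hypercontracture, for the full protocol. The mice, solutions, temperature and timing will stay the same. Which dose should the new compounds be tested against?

Keep the usual dose. It meets both requirements of a rescue assay in this laboratory's own cells, since unpaced events persist above the vehicle level and the cells survive to the end.

Concern arises when a concentration is carried from voltage-clamp work into beating cells without a check. Intact ventricular myocytes from healthy adult mice, paced at 1 Hz, develop extra calcium transients within minutes at only 20 nmol/L, and higher doses appear to cause irreversible calcium overload. An unchecked dose can therefore put rescue out of reach. However, 20 nmol/L is a starting point and does not define a ceiling. The way to judge a higher dose is to run it alongside 20 nmol/L and vehicle for the whole protocol, and the records here already supply that information under the conditions to be used.

Select regularly responding cells without unpaced events, and record baseline, veratridine, and veratridine plus compound. Allow more than two minutes per treatment, image at 20 Hz, and count unstimulated peaks over the final 50 seconds. Remove the compound while maintaining veratridine to see whether events return. Run the new series at the existing concentration.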